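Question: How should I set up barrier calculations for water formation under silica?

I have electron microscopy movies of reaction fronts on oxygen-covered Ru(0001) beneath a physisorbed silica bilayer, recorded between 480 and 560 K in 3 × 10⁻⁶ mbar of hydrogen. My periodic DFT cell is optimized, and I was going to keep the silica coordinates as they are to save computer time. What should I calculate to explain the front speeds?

Best answer: Let the silica move, in two different ways. Freezing it prevents lifting over adsorbates and assumes a lateral position you don't know. That position can change a barrier by roughly 0.7 eV.

Build two series from your optimized cell. In one, free all silica coordinates and record the sliding. In the other, hold every silica atom's x and y at their initial values while z relaxes. Relax the adsorbates and upper ruthenium layers in both.

Run nudged elastic bands within each series and on bare ruthenium, using low oxygen coverage for hydrogen dissociation and intermediate coverage for water formation. Include hydrogen entry and water escape through both silica layers, since endpoint energies miss those barriers.

Convert free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), adding pressure and site area factors, and solve each kinetic model separately. Then scale each step's forward and reverse constants together to see what changes the front speed. At your pressure, entry may control it even if the water barriers disagree badly. Matching your movies would then identify neither treatment as correct. Keep shared conclusions and give ranges for the others.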